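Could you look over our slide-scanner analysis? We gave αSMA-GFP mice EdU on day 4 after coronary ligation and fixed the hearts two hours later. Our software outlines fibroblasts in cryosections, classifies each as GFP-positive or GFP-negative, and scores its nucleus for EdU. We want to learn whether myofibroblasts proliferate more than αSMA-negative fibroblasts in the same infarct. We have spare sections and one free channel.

Use that channel for an αSMA antibody, and classify cells by the protein. A scanner inherits the reporter's blind spot just as a sorter does. At your time point, GFP is usually right when present, but may be absent from some 80% of αSMA-containing cells. Those cells would pull your negative group's EdU rate toward the myofibroblast rate, and the green minority may be atypical.

1. Stain the spare sections, excluding immune cells, endothelium and mural cells from analysis. Set thresholds with identically processed infarcted nontransgenic tissue, uninjured heart and controls omitting one label at a time.
2. Count the share of antibody-positive fibroblasts showing GFP, and the reverse. My estimate has limited support, so rely on your counts.
3. Compare EdU labeling in antibody-positive fibroblasts with that in fibroblasts lacking both αSMA and GFP. Inspect some of the negative cells by eye.
4. If you must classify by GFP alone, validate a later harvest. Both shares should exceed 90% around day 10, but proliferation then reflects a different phase of repair.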